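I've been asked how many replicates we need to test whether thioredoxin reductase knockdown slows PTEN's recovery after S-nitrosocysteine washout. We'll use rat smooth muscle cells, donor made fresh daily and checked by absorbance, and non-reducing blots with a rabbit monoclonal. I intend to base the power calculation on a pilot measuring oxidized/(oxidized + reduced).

Donor decay is the obvious source of scatter, but the daily check handles it. What bothers me is following a changing molecule with one recognition step, since any state lacking the recognised feature goes uncounted. Sequencing that captures only monophosphate RNA ends has this problem: hydroxyl-ended cuts in a Bacillus mutant are invisible until trimmed, and so get misplaced.

If my antibody skips an oxidized state, both groups will seem almost recovered from the outset. I'd calculate replicates for a distorted difference, or abandon a real one.

S-nitrosocysteine can indeed turn PTEN into something one common monoclonal detects badly, probably by epitope masking, which depresses the ratio. So my pilot will measure percent loss of the reduced band, normalized to total protein, against each group's untreated cells. I'll take the variance from that. Each lysate also needs three lanes: vehicle, 20 mM DTT and 20 mM ascorbate, incubated for 30 minutes at 25°C in darkness. Before fixing the replicate number, I want to see DTT restore the band and ascorbate fail to.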